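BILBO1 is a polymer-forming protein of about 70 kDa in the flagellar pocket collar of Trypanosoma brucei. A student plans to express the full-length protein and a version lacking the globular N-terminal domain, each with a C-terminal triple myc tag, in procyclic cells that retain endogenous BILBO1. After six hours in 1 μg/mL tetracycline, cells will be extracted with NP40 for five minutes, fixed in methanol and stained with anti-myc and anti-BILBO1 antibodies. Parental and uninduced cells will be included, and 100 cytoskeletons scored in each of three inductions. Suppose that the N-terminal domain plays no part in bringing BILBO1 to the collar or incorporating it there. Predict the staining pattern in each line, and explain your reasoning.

NP40 removes membranes and soluble proteins while leaving the microtubule corset, flagellum and flagellar pocket collar. Staining that survives extraction therefore represents protein bound to the cytoskeleton or assembled into insoluble polymer. Anti-myc detects only the introduced protein, whereas anti-BILBO1 detects the endogenous protein plus any construct carrying its epitope. BILBO1 forms antiparallel dimers through its coiled coil, and these join into filaments through the C-terminal leucine zipper. Both constructs retain these regions.

Since the tag sits near the zipper, could it prevent incorporation? It would have to stop the protein from joining a collar already built from untagged BILBO1. A triple myc tag is a flexible peptide of only about 4–5 kDa, the long coiled coil remains available, and endogenous partners supply normal ends for assembly. Both constructs also carry the same tag. It is unlikely to alter the outcome.

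**Parental cells** should show no specific myc signal. Anti-BILBO1 should label a ring or horseshoe where the flagellum leaves the pocket, just anterior to the kinetoplast. Cells that have duplicated the collar will show two.

**Uninduced cells** of both lines should look like the parental cells, with at most faint collar myc staining from leaky expression.

**Induced full-length cells** should show myc staining at the collar, overlapping the anti-BILBO1 signal. Six hours is a substantial part of a cell cycle and allows time for new protein to be made and incorporated.

**Induced truncation cells** should show the same overlap, because the missing domain is, by assumption, unnecessary for delivery or incorporation. Brightness will vary between cells, and strong expressers in either line may have enlarged collars or short extensions of polymer.

Across the three inductions, most expressing cells in both lines should therefore have detergent-resistant, myc-positive collars, at similar frequencies for similar expression levels.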